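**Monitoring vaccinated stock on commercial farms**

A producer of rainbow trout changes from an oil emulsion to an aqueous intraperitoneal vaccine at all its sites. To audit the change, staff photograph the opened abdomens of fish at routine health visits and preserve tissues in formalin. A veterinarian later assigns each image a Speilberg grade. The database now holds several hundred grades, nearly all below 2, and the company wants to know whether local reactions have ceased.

Most auditors would begin by counting fish above a threshold grade. That count tracks adhesions, because pigmentation contributes only at grades 5–6. In trout, even an aqueous bacterin can darken the fat while leaving the organs free, and such fish pass unnoticed.

The images should therefore be read again, with pigmentation and adhesions each classed as absent (0), single (1), moderate (2) or extensive (3). Where the fat beneath the injection site is hidden, mark pigmentation as unassessed.

No such score captures fluid or fibrin. Section the stored tissues and apply martius scarlet blue, which colors fibrin red. At future visits, record distension before opening and free fluid afterward, both early and late after vaccination.

Express each finding as fish affected over fish examined. Attribution requires uninjected and buffer-injected fish sampled concurrently, since needles can cause pigment and fibrin occurs in unvaccinated stock. Expected frequencies are poorly established, so each farm needs its own baseline. Until then, the database shows only that adhesions were slight.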